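When we turn the usual look of a positive into a requirement, we lose every true case that looks a little different. Take the search for members of a membrane protein complex. You capture one protein with an antibody, see what comes with it, and demand that each companion capture the first in return. Real subunits often fail, possibly because their tags are hidden or the complex loosens. Yet on a gel that preserves complexes, they travel together. Passing the test was informative, while failing it said very little.

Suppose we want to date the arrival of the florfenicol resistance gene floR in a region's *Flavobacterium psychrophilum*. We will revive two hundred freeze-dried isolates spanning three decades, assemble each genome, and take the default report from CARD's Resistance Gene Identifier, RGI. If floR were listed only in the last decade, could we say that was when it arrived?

Our date would rest wholly on failures to pass a test, and those can include real cases. RGI's bitscore cutoff is our return capture, and an older variant of floR would be our rejected subunit. We would put the arrival too late, perhaps mistaking a change of variant for the first appearance of the gene.

Unlike the biochemist, we know why our test can fail, and can simply ask to see the rejects. The cutoff can be so tight that a complete floR from this species, 99% identical to the reference protein, is classed as Loose and left off the report. Rerun every decade with `--include_loose`. Judge hits by identity and coverage, beginning with at least 80% identity across most of the reference, and cross-check every genome with ResFinder. Where both find nothing, write "not detected", and give your versions and thresholds.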